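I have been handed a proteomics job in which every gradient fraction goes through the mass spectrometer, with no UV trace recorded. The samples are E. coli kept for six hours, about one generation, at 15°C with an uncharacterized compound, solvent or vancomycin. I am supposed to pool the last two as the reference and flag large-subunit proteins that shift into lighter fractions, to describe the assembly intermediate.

Before pooling anything, I need to plot vancomycin against solvent. Its target is the wall, but this much exposure in the cold can create a particle around 40S, maybe through lysis. The basis for that is slim, so I will let our samples tell me. If the particle is there, pooling would put an abnormal profile into my baseline and hide the warning that an unrelated drug shifts these proteins too.

Changing the detector does not separate things that sediment together. I could also fool myself with missing late-binding proteins, since a subunit may have lost them or never received them. I will quantify occupancy against 15N-labeled ribosomes, look for DeaD and other assembly factors traveling with the particle, and request primer extension for immature/total 23S rRNA in matched fractions.

My biggest gap is the single late harvest. I will ask for uridine-labeled cultures collected at about five minutes, one hour and six hours, with a translation inhibitor added to the controls. I also need a washout with 1000-fold excess unlabeled uridine, followed for three hours beside solvent, to see whether the label reaches mature ribosomes. Until I have early onset and maturation, my report will say "40S material of undetermined origin."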